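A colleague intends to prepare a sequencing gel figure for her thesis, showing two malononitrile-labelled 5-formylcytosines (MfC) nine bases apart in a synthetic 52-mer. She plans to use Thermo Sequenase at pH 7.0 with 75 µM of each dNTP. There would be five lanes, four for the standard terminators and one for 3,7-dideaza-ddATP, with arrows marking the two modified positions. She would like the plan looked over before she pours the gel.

The terminators are well chosen, but the equal dNTP mix will clutter the very region she wants to display. Despite its reputation for reading as T, MfC accepts both A and G from this enzyme at pH 7.0. Insertion of A causes a pause, so bands appear around the adduct regardless of the terminator. An examiner could not tell from her five lanes how much of an arrowed band was true termination.

She should halve dATP to 37.5 µM and double dGTP to 150 µM, leaving the other two alone. Read-through will be cleaner, with some stalling left over. A sixth lane lacking any terminator will display that remainder.

Would cutting dATP further tidy up a stubbornly dark stall? My guess is that it would help somewhat, provided mass spectrometry first shows an inserted A in the stalled strands. Faint bands would not justify the effort.

I recommend running six lanes with the revised mix, and drawing an arrow only where the analogue band plainly outweighs its counterpart in the sixth lane.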